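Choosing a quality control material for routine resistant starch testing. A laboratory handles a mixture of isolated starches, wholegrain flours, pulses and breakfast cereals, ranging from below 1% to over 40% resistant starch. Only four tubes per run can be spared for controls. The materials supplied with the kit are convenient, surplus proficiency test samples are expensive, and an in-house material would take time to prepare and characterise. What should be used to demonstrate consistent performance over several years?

I'd use an in-house material as the main long-term control, with the kit material alongside it. The preparation is worth it because one large batch gives you continuity through changes of enzyme lot, analyst and kit control, and it can resemble your real samples. A new pancreatic α-amylase lot can shift wheat wholemeal results, even twofold, while kit controls and isolated starch barely move.

Spend the four tubes on two materials in duplicate. Run an in-house wholemeal at around 3 to 8% resistant starch every time. For the second pair, use a high control, usually the kit's resistant maize starch at a little over 40%. Swap that pair for a normal wholemeal near 1%, or a pulse flour, when those samples dominate the run. If your samples are already duplicated and so demonstrate repeatability, four different controls run singly give better coverage.

Choose a dry, high-amylose wheat wholemeal, since white flour may not reveal a lot shift and blends can segregate. Wholemeal goes rancid, so keep it airtight and frozen. About 500 g is ample at 100 mg per tube. Mill it once to pass your usual screen, mix thoroughly, seal in 5 to 10 g portions and store at −20 °C. Let each portion reach room temperature before opening, and express results on a dry basis.

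Check homogeneity on ten random portions in duplicate. Set provisional limits after ten independent runs and firm them up after twenty, with warning limits at two standard deviations and action limits at three. You can collect these results during routine work, accepting runs on the kit control meanwhile. Hold a run for one result beyond the action limits or two in succession beyond the same warning limit, and investigate eight in a row on one side of the mean.

Your chart demonstrates consistency, so check bias once or twice a year with a proficiency round or a surplus sample. Overlap any replacement control with the old one for about ten runs, and never change control and enzyme lots together, or you won't know which caused a shift. Record the α-amylase lot, and before switching, test old and new together over several runs on normal and high-amylose wholemeals. Include a pulse and a cereal, which may or may not be affected. The shift can differ between flours, so apply a common correction only if their new-to-old ratios agree.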